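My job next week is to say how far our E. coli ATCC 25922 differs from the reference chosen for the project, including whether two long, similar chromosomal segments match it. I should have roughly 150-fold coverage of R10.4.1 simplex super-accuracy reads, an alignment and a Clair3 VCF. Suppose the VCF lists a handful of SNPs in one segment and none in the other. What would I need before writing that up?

I would need to see the reads behind both answers. Clair3 misses real SNPs in this strain's long, variant-dense repeat pair even at high coverage, so a handful of calls could conceal dozens more. Most other callers miss them too, which makes their agreement poor reassurance. Reads mapping to the wrong copy are the likely cause.

I'll start with base counts along both segments, using nearby single-copy DNA as my background. The missed sites show mixed bases, so I'm looking for mixtures above that level. My 150-fold depth says nothing about where the reads originated, so I'll count again with only primary alignments that continue well into unique flanking sequence.

To write "identical", I need plenty of those anchored reads over the whole segment, agreeing with the reference as cleanly as my background does. If they favour another base, stay mixed or run thin, I'll rerun the calling in Medaka with the model for our basecaller, since it recovers the missing SNPs in this pair. I'll mark the segment unresolved until that is settled, then add the recovered differences to my total.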